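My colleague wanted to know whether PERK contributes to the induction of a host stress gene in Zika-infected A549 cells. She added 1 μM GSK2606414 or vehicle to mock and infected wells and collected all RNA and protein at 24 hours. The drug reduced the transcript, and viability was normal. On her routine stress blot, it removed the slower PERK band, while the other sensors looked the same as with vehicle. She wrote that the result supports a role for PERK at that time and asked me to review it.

Her reading is sound. Attribution becomes difficult with this drug at 48 and 72 hours of infection, when it also partially lowers IRE1α phosphorylation and an early blot can no longer vouch for selectivity. Her experiment ended at 24 hours, before that effect is expected, and her blot comes from the same harvest as her RNA. PERK was therefore blocked and IRE1α unchanged when the phenotype was measured. She can go ahead with the usual comparison between drug and vehicle and keep her conclusion as written.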